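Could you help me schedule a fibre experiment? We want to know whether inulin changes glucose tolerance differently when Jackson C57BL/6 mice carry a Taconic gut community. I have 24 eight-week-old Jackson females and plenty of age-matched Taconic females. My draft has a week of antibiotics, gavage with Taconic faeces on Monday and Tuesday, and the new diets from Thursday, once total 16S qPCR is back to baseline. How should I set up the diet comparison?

Change the transfer first. Gavaged mice need about a week to resemble their donors, so Thursday's inulin would act on an incomplete community. Housing each recipient with a Taconic donor gives a donor-like community in about a day. Your qPCR would miss the difference, because total load recovers within days even without a transfer.

1. Collect baseline faeces from both colonies. Keep untreated controls from each, plus an antibiotics-only group.
2. Give recipients ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, then plain water for one day.
3. Pair each with one untreated donor in a fresh cage with autoclaved bedding, food and water. Skip gavage.
4. Sequence faeces from days one and three, then weekly.
5. Using untreated mice, score each variant as log2(donor/recipient abundance) + log2(donor/recipient prevalence). With adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and scores below −4 mark native ones.
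6. Check that recipients approach donor counts of donor markers and retain few native ones. Compare unweighted UniFrac distances to both untreated colonies, remembering that a nonsignificant difference does not prove equivalence.
7. Start inulin or control diet on day three, in both recipients and Jackson-community comparison mice given matching antibiotics and Jackson partners. Test the diet-by-community interaction on glucose tolerance, with cage as the unit.

Donors that stay will eat the diet too, so handle all groups alike. Stability after less than two weeks together is unknown, and recipients may drift back, so keep sampling.

If you later add Jackson-to-Taconic transfers, pilot that direction for four weeks. Gavage can work one way and fail the other despite antibiotics, and you cannot assume co-housing will rescue it.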